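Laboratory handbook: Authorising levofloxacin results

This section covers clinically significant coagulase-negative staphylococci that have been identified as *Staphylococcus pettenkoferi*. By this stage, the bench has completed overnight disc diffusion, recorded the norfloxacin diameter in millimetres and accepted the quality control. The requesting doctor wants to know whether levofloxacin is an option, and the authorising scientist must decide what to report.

Reporting every zone of at least 17 mm as "susceptible, increased exposure" (I) would pass some resistant isolates as treatable. This species averages roughly 36 mm, and resistant isolates can still measure 22–25 mm on a technically perfect plate.

1. Hold passing zones under about 30 mm and determine the levofloxacin minimum inhibitory concentration (MIC), because such shrinkage may reflect resistance.
2. Consider an MIC at any diameter for bloodstream or bone infection, where errors cost most. Test screen failures if the drug is needed, since resistance may affect norfloxacin only.
3. Apply EUCAST version 15, reporting resistant above 1 mg/L and I above 0.001 up to 1 mg/L. If testing is unavailable, issue an explained "not determined" to avoid false reassurance.
4. Recheck discrepancies by another MIC method to exclude error. Confirmed resistance stands, and gyrA and parC sequencing can support it.
5. Audit the 30 mm figure, which is provisional and thinly supported. Graph this species' zones against MICs, using each patient once, and adopt a trigger near the main cluster's lower boundary.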